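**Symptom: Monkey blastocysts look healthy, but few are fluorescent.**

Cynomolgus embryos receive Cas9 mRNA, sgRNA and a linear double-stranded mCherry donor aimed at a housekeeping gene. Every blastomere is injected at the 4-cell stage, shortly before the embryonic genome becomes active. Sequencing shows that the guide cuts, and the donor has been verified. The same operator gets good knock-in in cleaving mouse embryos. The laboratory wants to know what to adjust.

**Likely cause:** The injection comes too late. In cynomolgus embryos, knock-in tends to fall sharply after the first cleavage and further after the second, even with every cell injected. The long G2 phase and open chromatin of mouse 2-cell embryos may be missing, although this explanation is untested.

**Main fix:** Move to the one-cell stage. Begin inspecting about six hours after sperm injection, and deliver 1–3 pl when both pronuclei show. Start with Cas9 mRNA (100 ng/µl), sgRNA (50 ng/µl) and a donor with arms near 800 bases (100 ng/µl).

**Further gain:** Add CasRx mRNA (100 ng/µl) and three or four POLQ guides (50 ng/µl each). This temporarily restrains the microhomology-mediated repair that closes breaks without the intended insert.

**Verification:** Compare POLQ and control guides among sibling embryos for three or more rounds. Measure POLQ by quantitative RT-PCR and sequence both insert junctions. Divide positive blastocysts by all embryos injected so that toxicity shows.

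**Caution:** Support for this timing is limited, and the gain at your locus is uncertain. Return to later injection only if it outperforms a concurrent zygote group.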